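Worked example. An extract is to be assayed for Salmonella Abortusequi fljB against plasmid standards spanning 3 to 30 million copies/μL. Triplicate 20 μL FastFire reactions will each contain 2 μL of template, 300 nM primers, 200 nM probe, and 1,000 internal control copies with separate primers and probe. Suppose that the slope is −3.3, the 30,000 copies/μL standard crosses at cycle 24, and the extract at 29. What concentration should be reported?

The extract crosses five cycles after the standard, so it contains 5/3.3, or about 1.52, fewer logs of target. That is a 33-fold difference, giving 30,000/33, or roughly 920 copies/μL. Both reactions receive 2 μL, so no volume correction is needed. The value lies well inside the standard range, and the slope corresponds to about 100% efficiency.

Could the internal control compete with the target and delay it? That would require the control to consume shared polymerase or nucleotides before the target reached threshold. Here there are about 1,800 target copies against 1,000 control copies, so the two cross at similar cycles, while reagents are still plentiful. They use separate primers and probes, and the standards contain the same control. Competition is therefore negligible. The control also serves as the routine check for inhibition, and should cross at about the same cycle as it does in the low standards.

The direct calculation holds, and the concentration to report is about 9 × 10² fljB copies/μL of extract.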